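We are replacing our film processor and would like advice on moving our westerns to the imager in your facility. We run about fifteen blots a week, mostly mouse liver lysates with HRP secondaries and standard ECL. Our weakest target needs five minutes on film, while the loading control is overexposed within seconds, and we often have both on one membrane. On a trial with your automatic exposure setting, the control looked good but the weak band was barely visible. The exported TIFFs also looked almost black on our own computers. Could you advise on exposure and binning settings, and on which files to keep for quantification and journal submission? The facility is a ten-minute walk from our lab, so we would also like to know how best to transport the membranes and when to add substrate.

Your blots should transfer well to the imager. Automatic exposure protects the brightest band, so it stopped too early for your weak target.

1. Bring membranes in TBST in a closed box. Add substrate here, incubate as directed (usually 1 to 5 minutes), drain and image in a clear plastic sleeve.
2. Capture the control automatically at 1×1 or 2×2 binning.
3. Cover the control with opaque plastic, or cut it off, then image the target at 4×4 binning for 30 seconds, 2 minutes, 5 minutes and 10 minutes. Use the longest exposure without saturated bands.
4. Take a marker image without moving the membrane.

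If the target stays faint, try a high-sensitivity, long-duration substrate, which may need more dilute antibodies. Also dilute the control antibody, or normalise to a total protein stain.

The dark TIFFs are almost certainly fine, since ordinary viewers display the whole 16-bit range and your signal occupies little of it. Adjust the display contrast in Fiji without clicking Apply.

Keep the native files and raw 16-bit TIFFs, and quantify only from these, comparing each target's lanes within one unsaturated exposure. For submission, export copies at 300 dpi or more with uniform linear adjustments, and retain uncropped images with markers, which many journals require.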